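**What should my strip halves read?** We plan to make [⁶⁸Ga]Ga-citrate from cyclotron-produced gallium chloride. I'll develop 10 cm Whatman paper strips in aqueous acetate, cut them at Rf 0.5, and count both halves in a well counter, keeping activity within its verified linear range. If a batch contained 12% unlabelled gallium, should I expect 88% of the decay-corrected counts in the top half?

**Best answer**

Most people would ask about counter saturation, but staying in the linear range takes care of that. I'd look at the assumption that everything in the top half is one substance. When related forms are classified only by how far they move, any that move together become a single number, under the name of the one you wanted.

Protein researchers meet this with amyloid precursor protein. Its full-length and secreted forms run almost together on a gel, so an antibody recognising both can make the secreted form seem more plentiful than it is.

Your possible intruder is free gallium. With generator eluate on paper in aqueous acetate, it can form one peak near Rf 0.2 and another near 0.95, exactly where citrate runs. You could therefore read above 88%, wherever you cut. Nobody has established the migrating fraction, but two-thirds would turn your example into a passing 96%. Not every lab finds the same behaviour, and for cyclotron material it is only a suspicion.

Settle it by running your gallium chloride alone on paper and on iTLC-SG silica strips. Use 1.36 g sodium acetate trihydrate plus 0.58 mL glacial acetic acid in 100 mL water, and cut these controls, and a product strip, into 1 cm pieces. On iTLC-SG, free gallium should stay around Rf 0.1 while citrate reaches 0.9. If the chloride leaves the top half at background, adopt iTLC-SG and go back to counting halves. Add a second iTLC-SG strip in acid-citrate-dextrose, and count its origin for colloid.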